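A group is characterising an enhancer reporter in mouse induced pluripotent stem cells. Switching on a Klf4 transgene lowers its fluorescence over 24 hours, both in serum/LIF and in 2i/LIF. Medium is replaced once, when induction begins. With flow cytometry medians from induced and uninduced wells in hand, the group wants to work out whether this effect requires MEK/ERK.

Endpoint fluorescence reflects signalling across the whole day. In mouse embryonic stem cells, the CHIR99021 in 2i lets phospho-ERK return from roughly 8 hours after feeding, regardless of induction. Two-thirds of this assay could therefore include ERK activity.

It follows that the test must omit CHIR. Adapt cells to serum/LIF with 1 µM PD0325901 alone, then compare 1 − (induced/uninduced), after background subtraction, against inhibitor-free cultures. Losing repression despite adequate induction indicates dependence, as with Nanog autorepression. Reports vary and these cells may differ, so verify suppression by blotting across all 24 hours.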